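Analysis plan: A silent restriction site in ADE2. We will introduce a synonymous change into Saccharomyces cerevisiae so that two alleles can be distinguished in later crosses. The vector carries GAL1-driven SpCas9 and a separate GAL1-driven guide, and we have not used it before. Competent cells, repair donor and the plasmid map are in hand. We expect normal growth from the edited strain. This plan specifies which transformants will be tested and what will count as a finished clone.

Small colonies will be our primary candidates. The map shows two GAL1 promoters, and recombination between them tends to produce large colonies that are poorly edited. Such cells probably lose part of the editing machinery but retain the marker, while cells with intact plasmids are held back by nuclease expression and break repair. Choosing the most vigorous colonies would thus enrich for failures, even though our change is silent.

We will spread the transformation thinly on selective galactose medium so that crowding does not set colony size. Plates will stay at 30°C until the small colonies can be picked, normally four to five days. We will take twelve small, well-separated colonies and log their size before restreaking. Six large colonies will be taken for comparison, because support for this preference is limited to a few related vectors and ours is untested.

Every pick will undergo PCR with primers outside the donor arms, followed by digestion at the new site. Only clean positives will be sequenced. A colony will count as edited when its sequence is correct, whatever its size.

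We will report the edited fraction separately for each size class, with the counts, and treat the difference as a rough estimate. The fraction among small colonies, p, will set the size of any later screen through n = ln(0.05)/ln(1 − p), rounded up. Should p be 0.3, nine colonies would give a 95% chance of at least one positive. If no small colony is edited, we will review the guide and donor.

Large colonies on the no-donor control will not be taken as proof of an inactive guide, since recombined plasmids can produce them too.

Finally, we will cure verified clones of the plasmid and compare their growth with the parent. Any that remain slow will be examined for a petite mutation or an unexpected cost of the edit.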